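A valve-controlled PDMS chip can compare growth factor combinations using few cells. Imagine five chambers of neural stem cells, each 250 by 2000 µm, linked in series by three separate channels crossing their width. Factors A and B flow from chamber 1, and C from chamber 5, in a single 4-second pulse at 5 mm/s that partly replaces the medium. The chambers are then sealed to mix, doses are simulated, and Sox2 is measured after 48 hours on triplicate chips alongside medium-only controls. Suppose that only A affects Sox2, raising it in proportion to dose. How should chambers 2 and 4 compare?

Flow at this scale is laminar, so neighbouring streams exchange material mainly by diffusion. Each stream displaces some medium and becomes diluted as it crosses successive chambers, leaving the most factor nearest its inlet. A and B therefore decline from chamber 1 to chamber 5, while C declines in the opposite direction.

Could the streams blend during loading and disturb these gradients? A growth factor diffusing at roughly 100 µm²/s spreads about 30 µm in 4 seconds. Three channels distributed along a 2000 µm chamber lie several hundred micrometres apart, so very little crosses between them during the pulse. Mixing along the whole chamber takes hours and happens after the valves have closed, when each chamber's dose is already fixed.

Chamber 2 thus receives more A than chamber 4, and their differences in B and C have no effect on Sox2. Chamber 2 should show higher Sox2 than chamber 4, with each one's rise above the medium-only controls proportional to its simulated dose of A.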